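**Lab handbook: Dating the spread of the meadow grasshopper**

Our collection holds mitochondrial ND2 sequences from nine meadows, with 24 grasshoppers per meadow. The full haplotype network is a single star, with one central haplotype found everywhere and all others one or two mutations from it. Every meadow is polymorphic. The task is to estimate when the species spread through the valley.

A passing spatial expansion fit can mislead when pairwise differences form two nonzero peaks, because τ may describe only one. In our single shallow star, no pair differs by more than four mutations, and there are no deeper lineages to supply an older peak. Use the standard analysis, without simulating successive expansions.

1. Fit Arlequin's spatial expansion model to each meadow. This model allows for the identical pairs that recent local ancestry produces.

2. Check the fit test and save the observed and expected curves, because a date is useful only if the model describes the data.

3. Where the model fits, record τ and its bootstrap interval. With so few mutations, the interval may be wide relative to the estimate.

4. Calculate years = τ × g/(2μL), entering generation time in years for g, the per-site rate per generation for μ, and alignment length for L. The factor of two counts mutations along both lineages.

5. Report dates across meadows and credible mutation rates, because halving the assumed rate doubles the age.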